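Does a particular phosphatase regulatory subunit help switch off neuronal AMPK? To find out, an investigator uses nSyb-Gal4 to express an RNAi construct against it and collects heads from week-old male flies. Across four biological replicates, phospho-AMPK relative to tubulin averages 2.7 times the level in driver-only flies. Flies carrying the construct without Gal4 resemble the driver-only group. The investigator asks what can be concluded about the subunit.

The result is inconclusive as it stands. Only the experimental flies actively express a hairpin, and doing so in neurons can increase head phospho-AMPK some two- to threefold without any target. Normal levels in undriven flies cannot exclude this, and neither could agreement from another hairpin against the subunit.

The essential addition is nSyb-Gal4 driving a GFP or luciferase hairpin of the same type, vector, insertion site and background. Include two or three driven hairpins against unrelated genes to gauge variation among lines, and retain the original controls. Culture everything together and probe common gels for phospho-AMPK, total AMPK and tubulin. From the normalized signals, calculate:

Artifact = non-targeting / driver-only

Gene effect = knockdown / non-targeting

Test the gene effect directly and give its confidence interval. A knockdown lying among the control hairpins leaves a role unsupported, though still possible. One clearly above them merits confirmation by mutation or by RNAi-resistant rescue, with the hairpin still expressed and UAS copy number matched. Set the threshold from these controls, since the artifact has been characterized only narrowly and its mechanism is unsettled.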